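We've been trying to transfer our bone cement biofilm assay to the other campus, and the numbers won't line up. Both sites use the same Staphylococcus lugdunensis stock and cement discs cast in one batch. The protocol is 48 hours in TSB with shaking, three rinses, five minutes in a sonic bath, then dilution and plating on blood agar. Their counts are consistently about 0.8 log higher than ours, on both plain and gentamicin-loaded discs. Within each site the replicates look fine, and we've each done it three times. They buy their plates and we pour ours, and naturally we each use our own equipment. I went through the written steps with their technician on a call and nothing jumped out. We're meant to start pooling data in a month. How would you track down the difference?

My best bet is the sonic baths. They vary widely in delivered energy, and a constant sixfold gap on both disc types suggests a recovery difference. Rinsing force comes next, followed by the agar and growth conditions.

One visit should locate it. Grow and rinse twelve discs at their campus, bring your bath, and sonicate six in each, plating every suspension on both sites' agar. That separates bath from plates. Stain the processed discs with crystal violet beside a sterile disc to see what's left. If your bath gives lower counts, more residue suggests poor removal, while clean discs suggest clumping or killing.

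If it's the bath, match tube type, liquid volume, water depth, temperature and position, and degas for ten minutes first. A sheet of kitchen foil will reveal dead spots. Vortexing for 30 seconds before and after sonication also helps, but you may need the same model at both sites. If it's the agar, buy their plates.

If neither matters, have both operators rinse and dilute side by side, and compare CFU calculations, including plated volume. Then check shaker orbit, incubator temperature and TSB brand.

Confirm the fix over three runs against a preset limit, say 0.3 log. Should an offset persist, pool log reductions against each site's plain discs, with site as a factor.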